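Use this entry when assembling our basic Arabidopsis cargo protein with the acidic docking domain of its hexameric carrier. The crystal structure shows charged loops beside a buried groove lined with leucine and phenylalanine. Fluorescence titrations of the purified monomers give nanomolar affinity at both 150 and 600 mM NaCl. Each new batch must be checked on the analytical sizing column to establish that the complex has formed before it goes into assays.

1. Use the standard 20 mM HEPES, 150 mM NaCl, pH 7.2. Dropping to 5 mM NaCl helps when salt screens a weak electrostatic contact, but this pair binds tightly even at 600 mM. Removing salt would merely encourage sticking to the resin.

2. Add a twofold molar excess of the smaller partner, incubate on ice, spin and inject. The excess helps saturate the larger partner.

3. Compare the fractions with single-protein runs by SDS-PAGE. Pass the batch if both bands move together into an earlier resolved peak, since that indicates assembly.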